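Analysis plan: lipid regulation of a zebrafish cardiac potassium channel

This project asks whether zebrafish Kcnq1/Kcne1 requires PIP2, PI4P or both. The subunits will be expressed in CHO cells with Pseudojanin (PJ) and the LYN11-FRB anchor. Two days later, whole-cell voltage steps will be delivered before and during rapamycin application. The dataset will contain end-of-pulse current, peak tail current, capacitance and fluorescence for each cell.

These recordings come from cells that have lived with a working phosphatase since expression began. Rapamycin concentrates PJ at the membrane, but the enzyme probably reaches its substrates beforehand. With the anchor, it can almost abolish a highly sensitive current such as KCNQ1/KCNE1, a loss that within-cell ratios cannot reveal. Findings differ across channels and laboratories, so we will first test for it in this preparation.

1. We will prepare channel-only, dead PJ plus anchor, PJ plus anchor and PJ-alone groups. The 5-phosphatase-only and 4-phosphatase-only variants, each with anchor, will separate PIP2 from PI4P effects.

2. We will select 10–25 cells per group by fluorescence. No minimum current will apply, since that would exclude the strongest effects.

3. All groups will be recorded without rapamycin, two minutes after break-in. Both current measures will be divided by capacitance.

4. The primary outcome at each voltage will be basal inhibition = 1 − (mean test density / mean dead-control density).

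5. Dead-control and PJ-alone cells will be compared with channel-only cells. Comparing PJ with and without anchor will estimate the anchor's contribution.

6. Where baselines match, after/before rapamycin ratios will be tested against time-matched dead controls. Where they are reduced, we will report the reduction and attribute any drug response to the surviving current only.

7. If too little current remains for acute depletion, we will consider a voltage-sensitive phosphatase. Any attempt at lower or briefer PJ expression will require a fresh baseline comparison.

8. Surface and total channel protein will be measured to distinguish silent channels from absent ones, with an export blocker as the positive control.

A membrane-localised Tubby reporter will not substitute for step 4, because it can stay in place while current is suppressed. Basal inhibition would suggest low apparent PIP2 affinity, although these recordings measure neither affinity nor lipid levels directly.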